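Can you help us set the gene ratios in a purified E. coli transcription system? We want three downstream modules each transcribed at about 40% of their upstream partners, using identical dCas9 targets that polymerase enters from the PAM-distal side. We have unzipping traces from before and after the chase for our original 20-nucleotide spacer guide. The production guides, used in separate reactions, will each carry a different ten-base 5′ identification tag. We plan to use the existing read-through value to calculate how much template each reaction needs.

Remove the 5′ tags, or measure each tagged guide before calculating template amounts. Polymerase rezips the bubble and evicts the guide from its 5′ end. An unpaired tag probably helps that peeling start, so your downstream modules would likely be overproduced even with saturating dCas9. Evidence for this effect is limited, and you cannot predict its size from tag length.

1. Classify any tags you keep. Unpaired tails should weaken the block, whereas inverted repeats that pair with the displaced DNA strand strengthen it. Include the unmodified guide as a reference.

2. Run a pilot to choose sample sizes. At 80% power and two-sided 5% significance, separating 40% from 60% needs about 100 collisions per guide, and from 50% about 390. Use several chambers.

3. Fix chase time and GreB, matching GreB to production, since it can push read-through to around 70%. Stall polymerase, bind dCas9, wash, chase, quench and unzip.

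4. In each chamber, record the starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Separately measure spontaneous loss probabilities for polymerase (r) and for dCas9 with each guide (d). After the chase, record the fraction with polymerase over 60 base pairs upstream of the target (U), and the fraction that is bare or has polymerase downstream (F).

5. Remove apparent passage that involved no collision:

   c = 1 − U/[(A + B)(1 − r)]

   q = c(1 − r) + r

   Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

   Count polymerases that evict dCas9 but stall as removal without read-through.

6. Check that PAM-proximal read-through is near zero and that bulk run-off agrees. Any bridging guide should lack the PAM-distal force dip in most traces.

Then calculate template amounts from each guide's own value, and confirm the ratios under production conditions. Adding template raises both transcripts, so it cannot repair a ratio that a tag has shifted.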